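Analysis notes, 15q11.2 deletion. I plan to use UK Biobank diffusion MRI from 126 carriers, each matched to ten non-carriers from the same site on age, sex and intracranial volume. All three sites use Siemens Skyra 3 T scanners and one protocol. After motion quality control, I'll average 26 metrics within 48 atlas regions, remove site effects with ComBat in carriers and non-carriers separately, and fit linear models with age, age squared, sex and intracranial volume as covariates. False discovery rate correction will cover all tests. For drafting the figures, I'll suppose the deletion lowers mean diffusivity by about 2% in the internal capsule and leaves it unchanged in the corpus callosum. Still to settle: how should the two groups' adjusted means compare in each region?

A water molecule in the internal capsule wanders roughly ten micrometres during each diffusion measurement, meeting membranes shaped over years. Waiting and lying in the scanner do not alter that structure, so the state of interest persists. Head movement could disturb the signal, but after quality control, any residual group difference is unlikely to mimic or cancel a regional 2% change.

The signal then passes through ComBat separately for each group, which might seem to erase the contrast. Standard ComBat, however, removes site deviations and restores the pooled mean of the data supplied, so each group keeps its own mean. Separate runs would leave a bias if the groups came from the sites in different proportions. Here, ten-to-one matching within site gives both the same mixture, and the shared scanner offset cancels. Site estimates will be noisier for carriers, which slightly affects the standard errors but hardly moves their overall mean.

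The figures should show carriers about 2% below non-carriers in the internal capsule, for example 0.686 against 0.700 × 10^-3 mm²/s, and essentially equal adjusted means in the corpus callosum, apart from sampling noise.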